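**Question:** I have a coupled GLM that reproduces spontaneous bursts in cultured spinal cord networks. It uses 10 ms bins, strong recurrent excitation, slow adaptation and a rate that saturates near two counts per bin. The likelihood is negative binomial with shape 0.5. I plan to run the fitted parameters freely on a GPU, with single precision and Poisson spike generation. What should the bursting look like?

**Best answer:** Your model eats its own output, and you are changing the spread of that output. In a system that holds itself near an upper limit, unusually large values buy almost no extra drive, but a string of small ones can bring everything down. Narrow the spread and you may remove the way out.

At your ceiling, the fitted distribution leaves about 45% of bins empty, and Poisson only 14%. In quiet periods, with means far below 0.5, the two barely differ. I would therefore suspect plenty of bursts that run too long, which you might misread as weak adaptation.

In models of cortical cultures, overdispersion probably does more to terminate bursts than to ignite them. Poisson sampling with the same parameters gives frequent, prolonged bursts, and it is refitting under Poisson that makes them scarce. That evidence is thin and qualitative, and if adaptation alone stops your spinal bursts, you may see little change.

To find out, run both samplers freely and compare durations and intervals with your recording. You can recover the fitted distribution on the GPU by multiplying each mean by a fresh Gamma(shape 0.5, scale 2) draw, for every electrode and bin, before the Poisson step.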